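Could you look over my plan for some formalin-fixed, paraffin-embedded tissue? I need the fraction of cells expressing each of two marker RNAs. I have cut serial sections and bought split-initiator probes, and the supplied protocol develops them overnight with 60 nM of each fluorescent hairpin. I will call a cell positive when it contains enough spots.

Try cutting each hairpin to 6 nM, which is 1 µL of 3 µM stock per 500 µL of mix, while still amplifying for 12 to 16 hours. At 60 nM, overnight reactions can add nonspecific spots that inflate your positive fraction, and shortening them weakens true spots in autofluorescent tissue. Only one laboratory's experience supports the improvement, so put serial sections through 6, 20 and 60 nM, with and without probes. Go forward with the most dilute mix that preserves detection in cells you know are positive.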